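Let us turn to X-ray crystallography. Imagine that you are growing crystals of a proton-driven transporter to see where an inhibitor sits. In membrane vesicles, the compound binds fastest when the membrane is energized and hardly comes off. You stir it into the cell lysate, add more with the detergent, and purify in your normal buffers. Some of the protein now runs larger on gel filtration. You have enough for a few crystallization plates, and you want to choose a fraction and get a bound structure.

Most people would set up the larger fraction as a drug-bound oligomer, but neither half of that description has been established. The reputation for never letting go was earned in membranes. In your lysate the drug may never have bound, or it may have left on the columns. Either way, you could spend months crystallizing an empty protein.

So first, and above all, add the inhibitor to what you have purified. Try 100 micromolar, in molar excess, for two hours on ice. You have no gradient now, but something that speeds binding is not necessarily essential to it. A tight, greasy compound can then stay on through one drug-free sizing run and concentration. With a weak ligand, use 1 to 10 millimolar for a final hour on ice, and leave it there.

Second, extract with and without drug and compare the traces, to learn what early addition really does.

Third, ask what is in the big peak. Is it colored? Are there extra bands? What does mass spectrometry find when you search all the host's proteins? Your transporter may simply have picked up a respiratory complex.

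Fourth, decide whether you want that companion. In cryo-EM, a uniform one can help align particles, and you might dose early to get it and late to fill the site. Do not assume it will help crystals grow. If you keep it, test the association by colocalization and co-immunoprecipitation, and check for distortion against structures lacking it.

Finally, set up plates with and without the late addition. Begin with a ligand-free model, using the resting state for the early-only sample, and compare conformations and difference density before you build any drug.

That comparison is your own test of this advice. It comes from cryo-EM of one shortened transporter attached to a host partner, and laboratories do not all find the same thing.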